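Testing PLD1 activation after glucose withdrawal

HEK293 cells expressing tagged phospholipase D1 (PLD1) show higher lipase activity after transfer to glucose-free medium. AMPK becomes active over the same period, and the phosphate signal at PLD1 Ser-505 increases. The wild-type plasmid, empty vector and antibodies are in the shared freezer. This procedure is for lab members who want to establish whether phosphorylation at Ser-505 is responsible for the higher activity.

1. Make S505Q. You need a mutant that cannot be phosphorylated at the site but works normally in fed cells. Glutamine, which is polar and uncharged, meets both needs here. The usual choice, S505A, reportedly has no basal activity, and would therefore fail to respond whether or not the phosphate mattered. The evidence is slight and the cause unknown, so include S505A if you want to verify it. For an untested serine, always make both.

2. Measure activity in fed cells first. Include mutant (M), wild type (W) and empty vector (V), and confirm matched expression by blotting for the tag. Calculate the retained fraction as (M − V)/(W − V). Subtracting V stops endogenous PLD from disguising a dead construct. If that background dominates, silence endogenous PLD1 and express resistant constructs.

3. Record your choice before looking at withdrawal data. Accept a fraction near one, judged against replicate scatter, and reject one near zero. This is the most important step, because choosing the flattest response favors broken enzymes. Alanine is fine at any site where it passes. If nothing passes, these mutants cannot isolate the role of phosphorylation. The rule does not apply where resting activity itself needs the phosphate, since every non-phosphorylatable residue should then reduce it.

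4. Assay wild type and the accepted mutant with and without glucose. Give absolute activities as well as fold changes, because ratios hide damaged baselines. Blot to confirm that AMPK still activates and that mutant phosphorylation falls. With those checks met, a normal baseline and a lost rise support the hypothesis.

5. Run two further mutants. Catalytically inactive PLD1 shows how downstream readouts behave when function is gone, whereas your mutant should resemble wild type in fed cells. S505E may mimic the phosphate, so high activity regardless of glucose would strengthen the interpretation.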